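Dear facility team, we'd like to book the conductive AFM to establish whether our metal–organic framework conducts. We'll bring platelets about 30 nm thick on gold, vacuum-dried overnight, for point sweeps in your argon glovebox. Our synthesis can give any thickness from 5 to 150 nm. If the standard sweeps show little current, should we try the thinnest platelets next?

Water in the pores is the usual concern with frameworks, but your drying and the glovebox address that.

What gives us pause is that the fallback gains signal by bringing the electrodes closer. A change like that can also strengthen signals that have nothing to do with the sample's properties, so an artefact looks like an improvement.

Going from 30 nm to 5 nm would put the tip where, on nanoparticles, leakage to the substrate can mimic conduction. That zone can extend to roughly 20 nm, well beyond tunnelling, for reasons still unknown. You could end up calling an insulating framework conductive. For platelets this is only a suspicion, and results differ among labs, so it needs testing here.

Please bring insulating and conducting reference particles, such as vaterite and gold, spanning your thicknesses and dried on the same substrate. With one tip type and fixed settings, we'll take about 100 bare-substrate sweeps to establish the highest measurable conductance, then plot each specimen's near-zero-bias slope against contact height. The cutoff is where the insulator sinks into the noise while the conductor stays high, and only slopes above it can be attributed to your framework. The next platelets to try are the thinnest that clear it.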